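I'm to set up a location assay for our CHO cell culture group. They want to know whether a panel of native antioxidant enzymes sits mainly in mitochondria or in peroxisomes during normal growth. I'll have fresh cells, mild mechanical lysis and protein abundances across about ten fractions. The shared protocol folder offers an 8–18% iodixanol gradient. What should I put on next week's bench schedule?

Only two compartments matter here, so I should choose for them. The folder's gradient resolves more overall in gently lysed human osteosarcoma cells, and does distinguish these two, but closely spaced differential spins separate them better. Whether hamster cells behave likewise is an open question. Labs don't all find the same thing, either: pelleting and then denser iodixanol works well for mouse liver.

So next week is a pilot. I'll pass cells through a ball-bearing homogeniser in isotonic sucrose with no detergent, discard the 200 × g pellet, and take nine more at increasing force, finishing at 120,000 × g. The remaining liquid makes fraction ten.

All ten get probed for mitochondria, peroxisomes, endoplasmic reticulum, lysosomes and endosomes. Probing just my targets could mislead me, because endosomal proteins travel with peroxisomes in another human line.

Overlapping markers would send me to a second pilot, adding denser iodixanol after pelleting. If repeat preparations keep both targets clear of each other and the other three, I'll adopt the spin series for the assay.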